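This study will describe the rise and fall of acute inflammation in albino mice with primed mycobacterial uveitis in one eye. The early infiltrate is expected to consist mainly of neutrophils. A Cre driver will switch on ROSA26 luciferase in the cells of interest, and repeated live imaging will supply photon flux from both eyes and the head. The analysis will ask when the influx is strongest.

We will use LysM-Cre as the driver. Its contrast between eyes is modest and peaks near day 2, whereas the apparent match, S100A8-Cre, yields no reliable acute contrast in living mice, for reasons that remain unsettled.

The outcome will be injected-eye flux minus uninjected-eye flux, each first divided by head fur flux. This is a workable adjustment, but it cannot salvage S100A8-Cre. We will compare day 2 and later values with baseline and with primed, PBS-injected shams, and report the result as a relative signal from myeloid cells broadly.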